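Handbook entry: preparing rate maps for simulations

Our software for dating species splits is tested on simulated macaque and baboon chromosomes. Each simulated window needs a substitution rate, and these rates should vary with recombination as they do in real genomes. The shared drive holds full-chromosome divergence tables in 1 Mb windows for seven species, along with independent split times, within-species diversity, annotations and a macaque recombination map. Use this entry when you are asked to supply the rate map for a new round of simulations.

1. Plot divergence by position for progressively older splits. Ends that bend increasingly upward need their own rates.
2. Calculate each pair's divergence–recombination covariance for the entire chromosome and for its middle half. This matters most, because fast, highly recombining ends can hide a negative interior relationship. One overall fit would then rank interior rates backward.
3. Shift the boundary around the upturn, since the sign should survive reasonable cutoffs.
4. Regress covariance on split time and halve the slope. This estimates Cov(k, X) for substitution rate k and recombination X, separating it from ancestral diversity, which does not accumulate.
5. Compare the change with living species' diversity–recombination covariances, and examine exon density and GC content, because ancestral population size or sequence features could explain the trend.
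6. Divide the interior Cov(k, X) by the interior Var(X) to obtain its rate gradient. Fit the ends separately so that they cannot override it.
7. Bootstrap the same blocks across pairs, because pairs share branches.

Labs disagree on whether the sign reverses, so verify it for each chromosome before building it into a map.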